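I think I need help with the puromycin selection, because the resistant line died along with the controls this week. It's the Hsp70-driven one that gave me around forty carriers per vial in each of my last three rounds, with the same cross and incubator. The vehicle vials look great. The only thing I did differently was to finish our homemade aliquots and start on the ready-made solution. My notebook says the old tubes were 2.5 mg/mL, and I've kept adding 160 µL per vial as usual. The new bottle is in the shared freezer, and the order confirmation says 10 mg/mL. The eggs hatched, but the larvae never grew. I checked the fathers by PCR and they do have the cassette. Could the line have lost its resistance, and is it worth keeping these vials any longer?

Your line is almost certainly fine, but it got four times the usual puromycin. The old stock delivered 0.4 mg in 160 µL, whereas the new one delivers 1.6 mg. Resistance has a ceiling, and an overdose explains larvae that hatch but never grow.

Check that the bottle itself says 10 mg/mL, then use 40 µL per vial. Better still, dilute one part stock with three parts of your usual vehicle and keep adding 160 µL, so it spreads through the food as before. Label those aliquots with both concentration and volume per vial.

I wouldn't wait on the overdosed vials. If larvae are still moving and you need them, transfer them to plain food and genotype any adults. Otherwise, discard them and move the parents onto correctly dosed food. Keep the vehicle vials, since they contain carriers you can use as a backup.

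Run resistant and wild-type flies side by side next time, with a vehicle control. Growing larvae by day four or five, in the resistant drug vials but not the wild-type ones, will tell you it's fixed. If selection is still too harsh, compare 20, 30 and 40 µL of the new stock, each made up to 160 µL, because your old aliquots may have been weaker than labelled. Use the lowest dose that kills all the wild type.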